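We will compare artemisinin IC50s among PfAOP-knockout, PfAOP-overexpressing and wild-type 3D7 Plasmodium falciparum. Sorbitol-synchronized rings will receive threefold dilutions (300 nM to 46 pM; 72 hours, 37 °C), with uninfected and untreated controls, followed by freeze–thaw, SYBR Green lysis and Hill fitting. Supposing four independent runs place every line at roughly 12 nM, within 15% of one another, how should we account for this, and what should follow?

Matching IC50s of about 12 nM would indicate that PfAOP abundance has no appreciable effect on growth inhibition by artemisinin. That value is ordinary for sensitive 3D7 and lies well inside the dilution range, and a 15% spread is within normal assay variation. Neither removing the enzyme nor adding more shifts the response. This makes chemical sense, since artemisinin is activated mainly by haem from haemoglobin digestion and then alkylates many targets, whereas PfAOP reduces hydroperoxides and would not be expected to remove the drug or repair that damage.

A 72-hour assay can, however, miss a small fraction of rings that survive a brief exposure or become dormant, which is why kelch13 mutants can have nearly normal IC50s. Could such survivors upset this comparison? A few per cent of arrested rings would add very little DNA beside untreated parasites that have multiplied severalfold, so they would barely move the midpoint. Drug decay in the wells is shared by all three lines, and the rapid clearance seen in patients does not occur in an unwashed plate. Survival after a pulse is a separate property, which would need a ring-stage survival assay only if we extended our claim to it.

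The straightforward reading therefore holds. We will report each IC50 and its ratio to wild type with confidence intervals, and conclude that PfAOP is not a meaningful determinant of artemisinin IC50 in 3D7. Further repeats are unnecessary.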